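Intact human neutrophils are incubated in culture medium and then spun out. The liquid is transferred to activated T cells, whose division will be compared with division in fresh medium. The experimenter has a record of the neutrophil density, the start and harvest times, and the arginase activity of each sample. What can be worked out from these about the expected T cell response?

Each sample reflects two processes. A small stimulatory factor appears within minutes, whereas arginine loss accumulates slowly:

Arginine remaining = starting arginine − average depletion rate × conditioning time.

An optimized enzyme assay does not supply that rate in culture. At short times, arginine remains sufficient and stimulation wins, however impressive the assay. At long times, starvation overrides stimulation.

Therefore, at a few million neutrophils/ml and 150 µM arginine, predict enhancement through 24 hours and suppression from about 48 to 72. These boundaries are provisional, so test successive harvests with and without arginase inhibition.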